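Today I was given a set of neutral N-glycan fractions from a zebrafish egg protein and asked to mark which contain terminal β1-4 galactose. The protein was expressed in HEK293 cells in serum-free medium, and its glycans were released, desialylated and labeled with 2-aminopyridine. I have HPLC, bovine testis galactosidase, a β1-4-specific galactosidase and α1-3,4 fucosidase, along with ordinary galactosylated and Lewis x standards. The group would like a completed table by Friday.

The words "zebrafish egg" make me pause. Glycans made in those eggs can have an additional β1-4 galactose on the galactose of Lewis x. It survives the bovine enzyme and prevents fucose removal, so a peak can sit through both treatments while carrying exactly the residue being scored. With egg-derived material, I would need compositions, fragment spectra or an enzyme proven on that cap before writing a negative.

But this protein was made in HEK293 cells. The fish supplied the coding sequence, while human cells supplied the glycosylation machinery, and that cap is not a recognized part of their N-glycan repertoire. My standards represent the antennae that matter here, so the routine digestion will do.

1. I will split each fraction into active-enzyme and inactive-enzyme aliquots, using the supplier's buffer and incubation conditions. Spiked standards will show whether the enzymes work in this matrix.
2. I will use the β1-4-specific galactosidase for scoring. The bovine preparation also removes β1-3 galactose, so a shift with it alone would not answer the linkage question.
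3. I will run the paired aliquots on the same gradient and look for loss of a parent peak with the appearance of a product at the expected position.
4. I will treat unmoved peaks with α1-3,4 fucosidase and then repeat the galactosidase. Human cells can make ordinary Lewis x, whose fucose hinders galactose removal. The Lewis x standard must complete both steps.
5. I will repeat any digest in which a standard was only partly converted.

A fraction gets "present" if a peak responds to the specific galactosidase, either directly or after fucose removal. It gets "absent" if none responds and the controls have worked. I do not need a Galβ1-4Gal reference, NMR or a special category for resistant peaks, and I can set up the incubations this afternoon.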